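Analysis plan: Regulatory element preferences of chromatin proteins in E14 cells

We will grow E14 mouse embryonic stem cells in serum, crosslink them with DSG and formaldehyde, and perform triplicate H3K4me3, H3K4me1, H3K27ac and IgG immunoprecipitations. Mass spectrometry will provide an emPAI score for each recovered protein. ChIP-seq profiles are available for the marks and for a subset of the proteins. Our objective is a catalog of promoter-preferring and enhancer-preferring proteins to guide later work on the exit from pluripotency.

Prespecified flags. Before viewing any scores, we will list all PRC1 and PRC2 subunits and designate their assignments unreliable. Recovery depends on the marks throughout a protein's occupied chromatin. Although PRC2 binds bivalent promoters, it extends into surrounding regions that are comparably poor in H3K4me3 and H3K4me1. We therefore anticipate nearly equal scores, with a simple comparison misassigning Suz12, Ezh2, Jarid2 and Mtf2 to enhancers. PRC1 subunits will retain their flags even if they favor H3K4me3. Concordance among replicates or subunits will not lift a flag, since all draw on the same chromatin.

Classification. Proteins whose mean emPAI is at least five times that in IgG will be retained. Higher H3K4me3 will give a provisional promoter assignment, and higher H3K4me1 a provisional enhancer assignment, each accompanied by the H3K4me3/H3K4me1 ratio. Flagged enhancer assignments will be annotated as possible binding around repressed promoters. Other near ties will be reported as ambiguous, without inferring occupancy of both elements.

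Activity. For proteins reaching an emPAI of approximately 0.1, we will calculate emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] as a rough ranking. Low activity combined with a near tie will count as compatible with repressed promoters, but not as confirmation.

Validation. Binned ChIP-seq signal for each available protein will be correlated with each mark. Both marks will be examined across complete bound regions, including several kilobases on either side. The near-tie threshold will be chosen from the margins of incorrect assignments. Accuracy will be tabulated by class, with Polycomb included and then removed.

Limitations. These expectations rest on a single cell line and protocol, and no universal threshold exists. Whether other proteins that spread around weak promoters behave likewise is untested. Assignments will describe preferences only, as real enhancer binders often occupy promoters too.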